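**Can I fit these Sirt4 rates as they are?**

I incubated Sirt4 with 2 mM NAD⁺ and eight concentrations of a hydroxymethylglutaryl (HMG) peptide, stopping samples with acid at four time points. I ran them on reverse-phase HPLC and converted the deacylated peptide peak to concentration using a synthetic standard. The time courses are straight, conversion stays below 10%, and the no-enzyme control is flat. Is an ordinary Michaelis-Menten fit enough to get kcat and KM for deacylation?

**Best answer:** The peak you integrated is the deacylated peptide itself, so your slopes already are deacylation rates. An ordinary fit is appropriate.

Sirt4 with an HMG substrate causes trouble when people infer product from nicotinamide release or NAD⁺ loss. The peptide encourages the enzyme to hydrolyze NAD⁺ without removing the modification, which can make those readouts more than double the true yield, even after blank subtraction. Such hydrolysis may well be happening in your tubes, but it adds nothing to the product peak. Scaling your rates down for it would make them too low.

Take the slope of product concentration against time at each peptide concentration, allowing for dilution by the acid. Fit v = Vmax[S] / (KM + [S]) by nonlinear regression, and divide Vmax by the enzyme concentration to obtain kcat. Your straight time courses and low conversion support treating the slopes as initial rates. As with any such fit, make sure your concentrations bracket KM, and report the constants as apparent values at 2 mM NAD⁺.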